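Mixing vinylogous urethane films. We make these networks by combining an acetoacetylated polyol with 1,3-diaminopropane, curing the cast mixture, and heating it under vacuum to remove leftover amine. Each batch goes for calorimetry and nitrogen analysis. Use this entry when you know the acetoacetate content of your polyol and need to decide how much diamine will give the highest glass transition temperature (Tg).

1. Feed 1.0–1.2 amine groups per acetoacetate. Excess leaves singly attached diamines, which apparently close onto their own enamines as six-membered aminals. These link nothing and survive stripping, so Tg peaks and then falls.
2. Sample ratios from 1 to 2.5, because the mechanism and optimum rest on limited evidence.
3. Check swelling or rubbery modulus, because nitrogen content can look stoichiometric even when Tg has fallen.
4. Run a long diamine alongside, and prefer it if excess is unavoidable. It cannot readily cyclize, so its Tg should plateau.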